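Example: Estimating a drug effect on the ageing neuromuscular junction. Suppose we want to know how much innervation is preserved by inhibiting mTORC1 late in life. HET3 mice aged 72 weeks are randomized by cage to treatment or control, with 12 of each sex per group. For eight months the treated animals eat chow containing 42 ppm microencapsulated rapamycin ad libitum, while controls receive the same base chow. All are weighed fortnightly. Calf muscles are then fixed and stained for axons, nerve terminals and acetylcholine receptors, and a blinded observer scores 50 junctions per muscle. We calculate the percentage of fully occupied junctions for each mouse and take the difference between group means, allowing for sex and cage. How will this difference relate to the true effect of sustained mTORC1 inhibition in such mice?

Let's start with what we score, which is the overlap of a nerve terminal with its receptor patch. If rapamycin preserved nothing, we would expect similar percentages in both groups. Smaller fibres or lighter mice would not by themselves give fuller occupancy, and the blinded observer is judging each junction against its own receptors.

Could we get a false null because the drug never reaches its target? The mice would have to eat very little or absorb it poorly for months. Encapsulation protects rapamycin in chow, and 42 ppm supplies roughly 5 to 7 mg/kg daily, a substantial dose known to be active in older HET3 mice. Failed dosing is therefore unlikely. Weights offer some reassurance about feeding, and muscle phospho-S6 would confirm inhibition. Chronic exposure can also affect mTORC2, so strictly we are estimating mTORC1 inhibition as delivered by this drug.

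We should also ask who is left to score. At about 107 weeks, some mice will have died, especially control males. If frail mice have worse junctions, their loss flatters the controls. As a rough illustration, if treatment keeps an extra 15% of the group alive and those mice score ten points below the rest, our difference shrinks by only one to two points. That could blur a tiny benefit, but erasing a substantial one would require a much tighter link between death and denervation.

So we expect the difference to be a reasonable estimate of the true effect in mice surviving to this age, with no large systematic distortion and perhaps slight understatement in males. We report it in percentage points with its confidence interval and deaths by sex and group. A difference near zero with a narrow interval would mean that this regimen preserves little innervation, and we would have no particular reason to blame the chow.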